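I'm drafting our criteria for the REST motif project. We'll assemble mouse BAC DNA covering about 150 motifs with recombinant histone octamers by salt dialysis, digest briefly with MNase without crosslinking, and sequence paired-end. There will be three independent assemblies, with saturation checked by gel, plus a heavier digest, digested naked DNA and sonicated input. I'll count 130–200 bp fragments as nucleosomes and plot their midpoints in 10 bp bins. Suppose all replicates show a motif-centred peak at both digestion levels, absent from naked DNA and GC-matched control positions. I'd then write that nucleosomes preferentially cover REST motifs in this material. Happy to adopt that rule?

Fragments of 130–200 bp span a fairly generous window, so what else could protect that much DNA at a REST motif? In nuclei, REST with its cofactors would be a candidate (though findings on such long footprints vary between labs), and size alone would not identify histones. Here the only proteins assembled onto the DNA are recombinant histones. There is no REST or remodeller to leave a misleading footprint, and a histone pull-down would add little.

Could unusual histone particles supply the signal? Tetrasomes and hexasomes generally protect shorter fragments, while closely packed dinucleosomes protect longer ones. The saturation gels guard against badly loaded assemblies, and persistence through heavier digestion favours stable cores. Leftover linker DNA can blur midpoints, but is unlikely to centre them on the motif at both digestion levels.

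MNase sequence preference is the more serious alternative, because aligning on a shared motif also aligns its cleavage biases. However, naked DNA tests those very sequences, and the stipulated peak is absent there. GC-matched positions address base composition, the heavier digest addresses dependence on one extent of digestion, and sonicated input reveals uneven BAC representation or mapping.

Are about 150 motifs enough? A BAC pool permits deep coverage of each, and three independent assemblies address chance variation in reconstitution. Bins of 10 bp are ample for locating a particle that wraps 147 bp. A fragment in your window centred on the roughly 21 bp motif necessarily contains it, so an excess of such midpoints shows a favoured placement that covers the site.

Does the sentence go further than that? Salt dialysis reports histone sequence preferences under artificial assembly conditions, and flanking DNA may contribute to them. But you are not claiming that the motif alone causes the positioning, or that the same arrangement holds in cells. The words “in this material” keep the conclusion within what was measured.

Yes, I would adopt the rule as written.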